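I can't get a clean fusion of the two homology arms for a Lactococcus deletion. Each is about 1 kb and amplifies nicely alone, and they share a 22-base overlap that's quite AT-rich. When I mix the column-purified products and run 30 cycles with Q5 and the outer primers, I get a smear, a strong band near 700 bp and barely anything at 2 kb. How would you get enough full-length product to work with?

The AT-rich overlap probably isn't annealing at your Q5 annealing temperature, so the outer primers amplify a misprimed product instead. I'd join the arms first, then amplify with nested primers.

1. Gel-purify both arms, because columns let through genomic template and minor products.
2. Mix about 25 ng of each in a 25 µL Q5 reaction without primers or GC enhancer. Run 12 to 15 cycles, annealing at 50 °C for 30 seconds and extending at 68 °C for a minute.
3. Use 1 µL in a fresh 50 µL reaction, ideally with primers 30 to 50 bases inside the ends. Run 20 to 25 cycles with 60 to 75 seconds of extension, using a gradient around NEB's calculated annealing temperature.
4. Pool the best reactions, gel-purify the 2 kb band and sequence the junction.

If the 700 bp band persists, run each outer primer alone on the mixed arms, then both together on each arm. Replace any primer that misprimes.

If fusion remains weak, extend the overlap to 35 to 40 bases, aiming for a melting temperature above 60 °C. Alternatively, join the arms with HiFi assembly for 30 to 60 minutes at 50 °C and amplify from 1 µL. If they're headed for a plasmid anyway, add vector overlaps and assemble all three pieces directly.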